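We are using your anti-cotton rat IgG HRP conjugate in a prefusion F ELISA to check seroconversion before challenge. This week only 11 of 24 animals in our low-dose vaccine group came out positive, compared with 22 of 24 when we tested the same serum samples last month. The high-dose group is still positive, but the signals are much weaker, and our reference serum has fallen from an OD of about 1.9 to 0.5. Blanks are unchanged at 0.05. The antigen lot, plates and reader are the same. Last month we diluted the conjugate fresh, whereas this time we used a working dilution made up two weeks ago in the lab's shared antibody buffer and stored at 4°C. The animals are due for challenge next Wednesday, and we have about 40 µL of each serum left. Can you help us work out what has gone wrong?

The stored conjugate dilution has most likely lost activity, and my first suspect is sodium azide in the shared buffer, since it is a common preservative and inhibits HRP. Your reference fell along with the samples, so weak positives would have slipped below the cutoff. Treat this week's run as invalid.

Even without azide, two weeks at working strength can weaken a conjugate through adsorption or contamination. Less likely causes are deteriorated substrate or conjugate stock. You can separate these in a day without using study serum:

1. Check the buffer's label or recipe for azide, including any added BSA solution.
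2. Mix a few microliters of old and fresh working dilutions separately with 100 µL of TMB. Rapid blue color with only the fresh one implicates the stored dilution. If neither turns blue, try new TMB.
3. Run the reference serum and blanks with three preparations: the old dilution, fresh conjugate in the shared buffer, and fresh conjugate in last month's diluent or azide-free PBS with 1% BSA and 0.05% Tween 20. If only the last returns to about 1.9, the buffer is responsible. If both fresh preparations work, storage is the problem, although slow damage from azide could have contributed.
4. If all three remain weak with new TMB, try a new conjugate vial, a fresh reference aliquot and freshly coated plates. Request a replacement vial now if you have no spare.

Once the reference recovers, rerun all the sera with the original cutoff, including preimmune negatives. Duplicate 100 µL wells at 1:100 need only about 3 µL including excess, leaving enough for another attempt. From now on, dilute the conjugate on the day and set an acceptance range for the reference.

I would keep Wednesday's challenge booked. If last month's controls passed, 22 of 24 remains your best result. Should troubleshooting overrun, bank a prechallenge bleed if your protocol allows, and confirm serostatus afterward.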